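This guidance is for choosing an antibiotic pretreatment to produce early, sustained colitis with Salmonella Typhimurium in specific-pathogen-free mice. With SPI-2-deficient strains, the usual 25 mg streptomycin can leave mice densely colonized but barely inflamed, even though SPI-1 is intact. Expect about 100-fold less fecal lipocalin-2, a marker of gut inflammation, on day one than after ampicillin. Ampicillin also gives stronger cecal pathology and steadier colonization through day four.

The day-one difference depends on the resident microbiota and disappears in germ-free mice. What matters is probably which commensals survive each drug, rather than how many. Greater early expression of the SPI-1 invasion genes after ampicillin probably contributes, but the trigger is unknown.

For a SPI-2 mutant, pretreat with ampicillin. Use a strain that is already ampicillin-resistant, as residual drug could suppress a sensitive one. Give each mouse 20 mg ampicillin sodium salt in 50 µL sterile water, once, by oral gavage, and infect 24 hours later. One workable inoculum is 5 × 10^7 CFU by gavage. Keep the pretreatment the same across compared groups, and compare genotypes in littermates to control for microbiota differences between colonies.

Measure fecal lipocalin-2 just before infection, and both lipocalin-2 and CFU on day one, because colonization alone does not establish colitis. After ampicillin, expect about 10^9 CFU/g, with lipocalin-2 rising from a low baseline to around 10,000 ng/g, far above a working inflammation threshold of 200 ng/g. If mice are colonized but uninflamed, consider the pretreatment before inferring a host or bacterial phenotype.

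Ampicillin's advantage holds for SPI-2-deficient SL1344 in both C57BL/6 and 129S6 mice, although its size may differ with your facility's microbiota. With another resistant Salmonella background, start with ampicillin and take the same measurements. Before committing to a large experiment lasting beyond four days, check in a few mice that inflammation persists.

Streptomycin remains reasonable where it already gives consistent inflammation well above the threshold at your endpoint. With wild-type Salmonella in C57BL/6 mice, ampicillin still gives more inflammation, but the gap narrows between 18 and 24 hours, so streptomycin may suffice for later endpoints. If your strain resists only streptomycin, use that drug and verify inflammation. With an ampicillin-resistant strain, default to ampicillin whenever you need colitis by day one, especially with a SPI-2 mutant.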